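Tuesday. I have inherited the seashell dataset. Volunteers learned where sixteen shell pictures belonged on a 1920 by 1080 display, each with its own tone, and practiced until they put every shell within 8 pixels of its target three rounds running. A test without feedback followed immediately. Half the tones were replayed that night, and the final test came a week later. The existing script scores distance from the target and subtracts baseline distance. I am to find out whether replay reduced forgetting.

My first question is whether the target is a fair stand-in for what these people learned. It can fail to be when training accepts distant placements. People then settle on personal, slightly wrong positions, a cue plausibly preserves those, and distance from the target misses much of any later sideways movement. Subtracting baseline error does not recover it, so in that case I would measure from each person's baseline placement.

Here they had to land within 8 pixels three times in a row. That leaves practically no room for a lasting offset. Also, a final placement's distance from the target and its distance from the baseline placement can never differ by more than the baseline error, which should be a handful of pixels. The two reference points are effectively the same spot, so the script's approach stands.

These are my steps.

1. I will compute error at both tests as sqrt((x − xs)² + (y − ys)²), with (xs, ys) as the target.

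2. I will flag baseline lapses, using errors more than two standard deviations above that volunteer's mean, and make sure the remaining replayed and unreplayed shells are matched on baseline error.

3. For each shell, I will take final error minus baseline error as forgetting, then average by volunteer and condition.

4. I will subtract replayed forgetting from unreplayed forgetting for each volunteer and test these values against zero. A positive mean favors replay, and I will give its confidence interval.

5. After a week, some answers may be pure guesses. I will fit a two-dimensional Gaussian around the target plus a uniform density of 1/screen area, pooling volunteers because sixteen items is few. Placements more probably from the Gaussian count as remembered, and I will compare that proportion between conditions.

I will list the distance between the two placements in the report as well, expecting it to track final error closely. The usual forgetting score remains the headline.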